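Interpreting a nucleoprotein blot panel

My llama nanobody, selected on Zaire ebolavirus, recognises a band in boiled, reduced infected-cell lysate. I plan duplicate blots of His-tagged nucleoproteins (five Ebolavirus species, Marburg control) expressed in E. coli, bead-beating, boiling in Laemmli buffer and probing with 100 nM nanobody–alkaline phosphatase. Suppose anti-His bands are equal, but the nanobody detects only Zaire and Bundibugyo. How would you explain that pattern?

Binding after boiling and reduction points to a linear epitope, or one that readily refolds on the membrane. The original antigen came from infected cells, so could the negatives reflect a mammalian modification, such as glycosylation, that E. coli cannot supply? That would require the modification to be essential for binding, yet the nanobody recognises bacterial Zaire and Bundibugyo proteins. The polypeptide alone is therefore sufficient. Equal anti-His bands also rule out poor expression or loading as a reasonable explanation.

The pattern is best explained by a short sequence that Zaire and Bundibugyo share, with substitutions at important contact residues in Sudan, Reston and Taï Forest, and greater divergence in Marburg. Taï Forest can be negative despite its close relationship to Bundibugyo, because one or two changes can weaken binding below detection at 100 nM.

To locate the epitope, align the six sequences and look for stretches where the two positives agree and the others differ, starting with the variable C-terminal half. Truncations or residue swaps can then confirm the site.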